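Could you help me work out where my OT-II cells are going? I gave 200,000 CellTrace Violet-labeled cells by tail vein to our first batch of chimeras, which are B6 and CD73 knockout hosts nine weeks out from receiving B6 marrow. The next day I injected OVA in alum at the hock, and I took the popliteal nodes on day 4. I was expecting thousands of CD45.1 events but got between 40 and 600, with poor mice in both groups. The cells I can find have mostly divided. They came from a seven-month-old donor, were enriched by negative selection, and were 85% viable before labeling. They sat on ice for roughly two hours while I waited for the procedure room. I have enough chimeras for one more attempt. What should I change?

My best bet is that too few healthy OT-II cells got in. Division shows that antigen reached them, and failures in both groups argue against CD73.

1. Protect the cells, since labeling and waiting can kill many after your viability check. Label with 2 to 5 µM CellTrace Violet in PBS with 0.1% BSA once the room is ready, hold in complete medium if delayed, and wash and recount just before injecting.
2. Use donors aged 6 to 12 weeks, because older OT-II mice can have fewer naive transgenic cells. Check CD45.1, CD4, Vα2, Vβ5 and CD62L, then give 500,000 to a million actual naive OT-II cells.
3. Warm the mice and record any resistance or blebbing, as partial tail vein misses could explain the scatter. Retro-orbital injection is a good alternative if approved.
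4. Collect inguinal and iliac nodes and spleen too, since hock drainage varies. Resuspend the alum before each injection.

Before using the chimeras, rehearse in six ordinary B6 mice. Take three a day after transfer, expecting roughly 5 to 10% of input across spleen and nodes. Poor recovery implicates the cells or injection. Immunize the others and harvest on day 4. If cells turn up in neighboring nodes, pool those nodes. If they engraft but then disappear everywhere, check donor background and sex, as females can reject male cells.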